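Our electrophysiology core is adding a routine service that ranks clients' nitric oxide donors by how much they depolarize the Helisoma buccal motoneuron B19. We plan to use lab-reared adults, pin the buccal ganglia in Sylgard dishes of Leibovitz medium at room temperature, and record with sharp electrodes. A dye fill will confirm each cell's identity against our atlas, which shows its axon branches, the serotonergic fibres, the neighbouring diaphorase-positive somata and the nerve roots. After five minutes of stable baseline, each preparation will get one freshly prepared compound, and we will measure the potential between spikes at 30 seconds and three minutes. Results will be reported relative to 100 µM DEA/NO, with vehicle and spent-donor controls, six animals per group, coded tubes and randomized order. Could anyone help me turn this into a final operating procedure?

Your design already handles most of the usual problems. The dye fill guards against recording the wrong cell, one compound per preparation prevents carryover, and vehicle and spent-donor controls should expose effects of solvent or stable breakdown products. None of these controls shows whether B19 has room left to respond. The diaphorase-positive somata probably make NO, which diffuses freely to neighbouring cells. Subtracting a baseline removes the voltage that a steady supply produces, but it cannot restore a response that the supply has already saturated. If that is happening, even DEA/NO will barely move the potential, higher doses will not help, and your ranking will mostly be noise. I cannot tell from the anatomy how much is released, so I would find out first.

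Pretreat one group of ganglia with an NO synthase inhibitor and another with vehicle for the same time, then give both 100 µM DEA/NO, which does not need the enzyme. A more negative baseline and a larger response after inhibition would point to masking by native NO. If so, write that pretreatment into the procedure for all compounds and controls, keeping your readings and randomization. Start the service only when the reference gives a reproducible depolarization.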